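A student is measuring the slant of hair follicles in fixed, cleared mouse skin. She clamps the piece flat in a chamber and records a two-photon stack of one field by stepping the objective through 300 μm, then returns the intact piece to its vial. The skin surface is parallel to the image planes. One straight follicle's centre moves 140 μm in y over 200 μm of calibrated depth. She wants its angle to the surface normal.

Question 1: How are stacks like this produced, and when can acquisition create a false slant?

Answer: Depth is reached either by refocusing or by repeatedly cutting away the block face. With cutting, small shifts, probably caused by the blade, can accumulate to a few hundred microns. Stitching planes separately can add more. Such stacks need an independent reference, such as embedded spherical beads, to separate plane offsets from anatomy.

Question 2: Does her stack need that correction?

Answer: It does not. She refocused through a single field of a clamped specimen that remained intact. No blade pushed the tissue and no planes were stitched, so those sources of offset are absent. She can use the coordinates as recorded.

Question 3: What angle should she report?

Answer: She should divide lateral displacement by depth and take the arctangent, giving arctan(140/200), or about 35°, in the y–z plane. Because the surface lies parallel to the images, z is the surface normal, and this is the slant she wants.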